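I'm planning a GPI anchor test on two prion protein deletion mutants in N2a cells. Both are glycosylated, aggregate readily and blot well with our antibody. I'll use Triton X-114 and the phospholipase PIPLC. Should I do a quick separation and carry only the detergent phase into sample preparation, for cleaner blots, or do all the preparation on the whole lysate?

**Best answer:** Your first option selects molecules by one exposed handle before anything has been done to expose it. Whatever has its handle covered gets thrown away, and no later treatment recovers it. Some histidine-tagged fusions are lost through nickel columns, possibly for this reason, and the helpful detergent treatment is given to the crude extract before loading.

Your handle is the lipid, and your flow-through is the aqueous phase. A substantial minority of an aggregating prion mutant stays there, probably with its anchor buried, so you would underestimate anchoring.

Start with the whole lysate, and denature it before separating anything. Mix 120 µL with an equal volume of 6 M guanidine for 45 minutes at room temperature. Add 150 µL of 2% Triton X-114 and 1 mL of 0.1%.

Don't add PIPLC yet, because it fails in the roughly 0.5 M guanidine remaining. Warm to 37°C for 10 minutes, spin unchilled, and remove all the aqueous phase. Bring the roughly 50 µL detergent phase to 600 µL with 0.1% Triton X-114 and chill until clear. Now digest with and without PIPLC, separate again, and compare the detergent phases.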